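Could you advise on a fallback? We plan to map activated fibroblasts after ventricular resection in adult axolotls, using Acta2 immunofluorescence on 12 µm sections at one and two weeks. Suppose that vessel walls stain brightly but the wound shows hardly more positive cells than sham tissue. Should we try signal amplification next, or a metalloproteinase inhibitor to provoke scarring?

Both options leave a single marker in charge of identity, far from the mammalian hearts where it proved useful. Different lineages often share a marker, so obtaining more positives may just bring in other cells. People sorting heart-lining cells by CD31 and CD144 get vessel cells as well, and their profiles mix the two.

Your inhibitor could similarly supply Acta2+ cells that you'd mistake for fibroblasts. In resected zebrafish hearts, broad metalloproteinase inhibition adds interstitial Acta2+ cells that lack a col1a2 fibroblast reporter. During normal regeneration, meanwhile, fibroblasts induce postnb and fn1a/b with no detectable acta2 increase.

In that model, Acta2 counts shouldn't be read as activation, even hedged as "myofibroblast-like". Axolotls need their own check, and bright vessels would show that your stain already works. I'd next identify fibroblasts with col1a2 or tcf21 probes, adding an endothelial marker to exclude endocardium. Compare their abundance and their periostin and fibronectin expression with shams. Keep Acta2 as a readout only if it rises in those same cells and few others carry it.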